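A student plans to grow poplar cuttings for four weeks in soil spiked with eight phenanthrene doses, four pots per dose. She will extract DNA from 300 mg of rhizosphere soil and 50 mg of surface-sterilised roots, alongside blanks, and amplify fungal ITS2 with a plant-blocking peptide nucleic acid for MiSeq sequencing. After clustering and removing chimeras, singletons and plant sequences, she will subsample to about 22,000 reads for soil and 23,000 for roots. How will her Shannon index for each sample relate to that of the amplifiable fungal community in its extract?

The main question is whether 22,000 to 23,000 reads could miss enough fungi to depress the index and hide dose effects. A taxon making up 0.1% of the amplicons should yield about 22 reads, and one at 0.01% about two. Losses to subsampling and singleton removal therefore fall on very rare taxa, which matter for richness but carry little weight in Shannon diversity. The sampling bias is roughly the number of taxa divided by twice the read count. For a plausible 500 to 1,000 soil taxa, that is about 0.01 to 0.02 natural-log units, against an index of perhaps 3 to 5. Roots usually hold fewer taxa, so their bias should be smaller. Hiding a difference of several tenths would require an implausibly large, dose-dependent rare tail.

Poplar DNA could also consume reads in the root libraries. However, the blocker suppresses its amplification, and the remaining plant sequences are removed before subsampling, so they do not erode the stated depth.

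Each sample's Shannon index should therefore closely match that of the amplifiable fungal community in its extract, at the chosen clustering threshold, with a slight underestimate too small to matter for comparisons between doses.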